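A test adjusted to a vigorous responder can turn "less" into "none", because anything beneath its threshold reads as background.

Bacterial CRISPR defence offers an example. A weakened system may give no protection in a phage plaque test, probably because repeated rounds of infection overwhelm it. Yet it still rejects incoming plasmids, as colony counts reveal.

Embryonic neurons offer another. On stripes of a guidance protein, a dose that repels one population leaves a second evenly scattered. With about five times more protein, the supposedly indifferent cells gather on the stripes. In both cases, success with the strong responder lends false authority to the negative.

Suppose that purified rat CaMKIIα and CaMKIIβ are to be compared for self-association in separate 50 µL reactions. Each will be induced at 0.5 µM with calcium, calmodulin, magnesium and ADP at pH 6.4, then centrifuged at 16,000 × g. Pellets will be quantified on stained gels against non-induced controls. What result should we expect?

One cut-off is judging two targets here, and the weaker may never reach it. The α isoform corresponds to the intact defence or the repelled neurons, and β to their overlooked counterparts. Expect a clear α pellet and little increase for β, inviting the false conclusion that only α clusters.

In fact β clusters too, but its assemblies sediment poorly, probably because they are smaller or less dense. As with the stripes, a stronger setting suffices, without a change of assay. Pre-clear both stocks for 45 minutes at 100,000 × g and 4 °C. Add parallel reactions spun for 30 minutes at that force and temperature, including non-induced controls. Expect β to rise above its background, though less than α does.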